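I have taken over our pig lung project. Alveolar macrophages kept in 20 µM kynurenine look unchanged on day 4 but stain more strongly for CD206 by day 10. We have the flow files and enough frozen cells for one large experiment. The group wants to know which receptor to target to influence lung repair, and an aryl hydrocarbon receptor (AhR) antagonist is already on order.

Ten days is long enough for these cells to turn kynurenine into something else. Mouse macrophages make quinolinate from it, which appears to raise CD206 through NMDA receptors, loss of Foxo1 and release of PPARγ from repression. An AhR antagonist alone would not tell me which molecule is acting.

I will spend the cells on six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without UPF648 to inhibit kynurenine 3-monooxygenase. I will stain on days 6 and 10, and save cells and medium for mass spectrometry to confirm that quinolinate forms and that the inhibitor lowers it.

The inhibitor wells decide the matter. If kynurenine stops working there while quinolinate still works, the effect needs conversion. Quinolinate should also act sooner. I would then move on to NMDA receptor antagonists and knockdown.

I cannot assume that pigs share the mouse timing or receptor, especially since that receptor assignment rests mostly on drugs. If I find no quinolinate, or kynurenine works through a verified block, I will pursue direct signaling or another metabolic branch.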